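Things counted in bunches can look like things lost. I've been reading about Streptococcus mutans biofilms, which xylitol toughens, probably through a protein that anchors cells to their matrix. Sonication frees untreated cells but leaves treated ones in lumps. With one colony per lump, survivors should be mistaken for casualties. The general danger is bunching that changes along the very axis being compared.

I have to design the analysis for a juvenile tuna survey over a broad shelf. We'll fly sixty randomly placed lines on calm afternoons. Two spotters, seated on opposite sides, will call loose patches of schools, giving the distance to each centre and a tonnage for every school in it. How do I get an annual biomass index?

My axis is distance, my cells are schools, and my colonies are sightings. Nothing physically sticks, but spotters may carve up a patch near the line and call it whole farther out. I'd mistake that for missed patches, just as the microbiologist infers deaths. Then I'd correct for the supposed misses, so my final error would be upward.

There's no sonicating harder here, so I'll rely on sums that grouping can't change. Before any detection function, I'll plot total schools and biomass per equal-width band, pooled and by year. If those sag too, I'll narrow the range. Over whatever range is flat, I'll use a strip transect, D = ΣB/(2wL), with ΣB the enclosed biomass, w the half-width and L the distance searched, and bootstrap transects for intervals.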